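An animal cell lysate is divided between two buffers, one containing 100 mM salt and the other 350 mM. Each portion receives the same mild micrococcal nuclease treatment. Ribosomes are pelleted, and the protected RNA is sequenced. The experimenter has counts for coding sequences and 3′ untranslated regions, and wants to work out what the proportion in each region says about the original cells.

Reads come from fragments that outlast digestion. Let U and C be the starting 3′UTR and coding amounts, and u and c their surviving fractions. Ignoring 5′UTRs, the 3′UTR share is uU/(uU + cC).

Digestion lowers u faster than c, so the share falls. High salt spares these fragments, possibly by slowing the enzyme. Expect a larger share at 350 mM from identical cells, contrary to what a wash would give.

Therefore, compare samples only at matched salt and digestion. Findings differ between laboratories, so check by titrating nuclease in both buffers.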